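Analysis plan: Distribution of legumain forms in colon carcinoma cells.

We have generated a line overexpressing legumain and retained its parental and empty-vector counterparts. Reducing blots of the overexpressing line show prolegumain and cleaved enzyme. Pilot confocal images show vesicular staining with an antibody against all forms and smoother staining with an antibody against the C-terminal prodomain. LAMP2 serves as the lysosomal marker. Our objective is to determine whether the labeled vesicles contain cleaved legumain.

The deciding comparison will be whether the antibodies also disagree in cells without detectable cleavage. Channel subtraction alone is insufficient, because conformation or binding partners may hide the prodomain in fixed vesicles even though it is recognized on a denaturing blot. Hidden precursor could therefore produce the entire pilot pattern.

We will first screen parental and empty-vector cells by reducing blot, turning to other lines if necessary. A control will qualify only if it contains prolegumain and no detectable cleaved form. Protease inhibitor treatment will not be assumed to meet this criterion.

Control and overexpressing cells from at least three independent cultures will be stained with both antibodies and for LAMP2, then imaged at identical settings. In summed z-stacks, we will select each cell's cytoplasm, omit the nucleus and calculate each legumain stain's coefficient of variation as 100 × standard deviation / mean pixel intensity. Higher values indicate more punctate staining. Pearson's correlation with LAMP2 will be calculated in three dimensions. For both measures, we will average by culture and compare the total-minus-prodomain gap between lines.

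If the gap persists in the control, or no control qualifies, we will assign no isoform. We will report vesicular legumain with no accessible prodomain epitope, consistent with cleaved enzyme, masked precursor or a mixture. A gap confined to cells with cleavage will support a provisional assignment, to be confirmed by blotting isolated vesicles. If a validated antibody against the cleaved end becomes available, we will use it for direct localization.

Masking has been inferred for a different protein in a single cell background, and this design will not demonstrate it for legumain. Nor can our blots exclude trace cleavage. We will assess off-target staining in knockout cells and verify that both antibodies react with endogenous and introduced legumain.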